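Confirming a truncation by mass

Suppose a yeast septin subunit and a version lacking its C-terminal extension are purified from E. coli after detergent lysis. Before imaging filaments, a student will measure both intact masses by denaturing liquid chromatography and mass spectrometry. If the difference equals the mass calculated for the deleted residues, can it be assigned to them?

It can. A deletion is ambiguous when the measurement includes material riding on the domain. A dot that disappears from an atomic force image of septin filaments, for instance, calls for a lipid and detergent assay before it is named as protein. Here, however, the measurement is denaturing. Loosely bound molecules separate from the unfolded chain and are not part of its mass. Subtract the truncated mass from the full-length mass, check agreement within the instrument's tolerance, and assign the difference to the deleted residues.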